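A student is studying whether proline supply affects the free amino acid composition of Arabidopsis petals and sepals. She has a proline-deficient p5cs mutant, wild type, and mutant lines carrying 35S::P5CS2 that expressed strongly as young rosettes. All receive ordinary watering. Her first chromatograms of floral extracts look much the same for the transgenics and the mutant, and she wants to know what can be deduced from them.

Concluding that added synthesis cannot change these organs would assume that the transgene was still working when they formed. Floral proline reflects a native contribution plus a transgenic one, and with 35S-driven P5CS the latter can approach zero around flowering, apparently through silencing. Matching profiles would then be expected whatever proline does. Discarding the affected lines might leave none.

She therefore needs to recover the missing contribution. She should apply 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset to final collection, and sample flowers formed during that period.

Because salt stimulates native P5CS1 and has other metabolic effects, all three genotypes need salted and unsalted groups. Subtracting the salted mutant from the salted transgenic then estimates the transgene's effect. Across at least three inflorescence samples per group, transgenic proline should clearly exceed that control and approach unstressed wild type. Otherwise, similar profiles remain uninformative.

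Support comes from a single group and does not establish recovery in petals or sepals specifically, so she should also confirm it in those organs.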